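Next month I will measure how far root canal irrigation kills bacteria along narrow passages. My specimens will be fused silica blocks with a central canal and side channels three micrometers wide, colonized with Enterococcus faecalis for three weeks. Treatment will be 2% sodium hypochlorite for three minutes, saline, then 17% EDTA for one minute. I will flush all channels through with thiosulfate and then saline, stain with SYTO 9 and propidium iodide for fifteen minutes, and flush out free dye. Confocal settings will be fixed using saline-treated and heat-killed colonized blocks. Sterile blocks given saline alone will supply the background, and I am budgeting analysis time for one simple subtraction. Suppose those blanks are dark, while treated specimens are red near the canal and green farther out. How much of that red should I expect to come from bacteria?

Propidium iodide becomes much brighter when it binds nucleic acid, and the bacteria are the only substantial source of that in these blocks. Red from anything else would have to come from the silica, leftover reagents or retained dye. Dark blanks tell me that untreated silica neither glows nor holds enough dye to matter at my settings.

Those blanks never meet the irrigants, though. Could treatment make the walls themselves stain? Any such effect would be strongest near the canal, just where I expect killing. In dentin I would take this seriously, because EDTA removes mineral and hypochlorite attacks the organic matrix, changing the surface the dye encounters. Fused silica has no calcium mineral or collagen, and a few minutes in these solutions should barely alter it. Its surface can attract positively charged dyes, but that is also true of the blanks, and both return to saline before staining.

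Residual hypochlorite could bleach the dyes, while trapped free dye could add a haze. Both would be concerns in blind passages, but I am flushing every channel through, first to quench and rinse, then to clear the stain. The saline-treated and heat-killed colonized blocks will also show whether green emission spills into the red channel and whether propidium iodide reaches the far ends.

There is a limit to what bacterial red means. It marks cells with damaged membranes and can include DNA released into the biofilm, while cells dissolved by hypochlorite may leave no signal. I therefore cannot convert brightness directly into a number of dead cells. That released DNA is still bacterial, however, and no sterile blank would correct for it.

I expect essentially all the red above background to come from bacteria and their nucleic acids. I am fairly confident, on the strength of silica's chemistry, though I cannot give an exact percentage. I will keep the saline blanks and do the single subtraction I budgeted for.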